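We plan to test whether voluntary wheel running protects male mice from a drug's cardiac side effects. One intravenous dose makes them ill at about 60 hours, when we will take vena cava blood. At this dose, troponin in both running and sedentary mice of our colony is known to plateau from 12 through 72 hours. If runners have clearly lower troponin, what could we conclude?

Judging a triggered response at one late moment can mislead, but only if the signal fades before you look. In some mouse models it does: troponin is high while animals seem healthy and normal once they are ill, although damage persists and routine histology may miss it. Labs differ on this, so an uncharacterized model needs checking at about 24 and 48 hours.

You already know the time course for both groups, and 60 hours lies on the plateau. A lower value would therefore reflect a smaller sustained rise, which supports less cardiac injury in runners. Keep your single endpoint, with the usual vehicle controls bled identically.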